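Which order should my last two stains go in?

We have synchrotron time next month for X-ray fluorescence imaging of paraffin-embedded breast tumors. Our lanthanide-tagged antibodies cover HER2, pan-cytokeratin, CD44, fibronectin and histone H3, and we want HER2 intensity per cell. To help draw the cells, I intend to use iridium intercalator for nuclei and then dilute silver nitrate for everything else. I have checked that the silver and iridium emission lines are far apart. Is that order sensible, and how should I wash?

Take silver out of the protocol altogether. You are right about the emission lines, but the trouble happens on the section. Silver nitrate added after iridium can produce flakes carrying both elements, and 10 µM is already enough. You may get a handsome outline while also acquiring false nuclei, which would spoil your per-cell HER2 values. You cannot rescue that by ignoring silver later, because the flakes show in iridium too. I would not assume that reversing the order helps.

Once the antibody incubation ends, do two washes in Tris-buffered saline (TBS), ten minutes in intercalator, and a single TBS wash of five minutes. Dip quickly in doubly distilled water to get the salt off, and let the sections dry at room temperature overnight.

You already have the makings of an outline in pan-cytokeratin, CD44 and fibronectin. Keep whichever stain well, and make sure they cover both tumor and stroma. For each map, find the 0.5th percentile (low) and the 99.5th (high), compute (intensity − low)/(high − low), and clamp it between zero and one. Take the mean of those maps and segment it together with your nuclear channel.

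On the first scans, overlay the counterstain channels to look for common specks, and get Pearson correlations from the mean intensities per cell. You want iridium to go with H3. If anything else correlates oddly, inspect those cells before believing it.

Since you are using X-rays, you can also stain the scanned section with hematoxylin and eosin afterward and register the pictures. Eosin may look paler where you scanned heavily.

How much flaking to expect, and why it happens, has not been pinned down. TBS chloride is a suspect, but water washes and weaker silver are unproven fixes. If you really need silver, try each stain separately and both together on spares, with a water wash ahead of roughly 10 µM silver. Use the pair only if you see no flakes and the nuclei are unchanged.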